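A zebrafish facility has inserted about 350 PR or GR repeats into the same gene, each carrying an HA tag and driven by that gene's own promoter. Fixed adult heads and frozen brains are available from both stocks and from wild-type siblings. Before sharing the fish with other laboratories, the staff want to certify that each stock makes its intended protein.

Start from what a stain needs. The allele must be transcribed, protein must accumulate, and its epitopes must be reachable after fixation. Roughly, signal = background + abundance × accessibility × detection efficiency.

A blank section says only that this product is small. Swapping anti-HA for anti-PR may leave it small, and bright polyGR says nothing about the abundance or accessibility of polyPR. Long polyPR at native expression levels can escape both stains in mice. That evidence is narrow, so test the fish by measuring the earlier stages separately.

For transcription, run RT-qPCR from a shared upstream exon junction into the tag. Calculate 2^(−ΔΔCt) against a housekeeping gene and then the GR stock.

For protein, reduce the dependence on accessibility by denaturing. Homogenize frozen brain in RIPA with 2% SDS, sonicate, and centrifuge at 13,000g for 20 minutes at room temperature. Test the supernatant in a sandwich immunoassay for each repeat, against siblings and the opposite stock.

Certify expression from a positive lysate, leaving location unspecified if sections are blank. A negative lysate calls for checking assay sensitivity and repeat integrity.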